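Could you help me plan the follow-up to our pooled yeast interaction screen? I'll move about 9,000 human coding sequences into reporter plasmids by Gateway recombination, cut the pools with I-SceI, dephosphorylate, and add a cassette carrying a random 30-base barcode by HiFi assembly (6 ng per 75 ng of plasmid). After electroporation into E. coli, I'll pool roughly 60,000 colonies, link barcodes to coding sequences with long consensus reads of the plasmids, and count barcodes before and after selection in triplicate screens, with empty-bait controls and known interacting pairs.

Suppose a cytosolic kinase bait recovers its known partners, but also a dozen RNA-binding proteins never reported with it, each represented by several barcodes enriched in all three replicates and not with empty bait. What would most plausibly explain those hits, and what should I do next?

The first question is whether the barcodes point to the right proteins. There are about 10^18 possible 30-base sequences, so chance duplication among 60,000 clones is negligible. An occasional chimera or mapping error could mislabel one barcode, but you have roughly six or seven per coding sequence, and separate errors would not send several enriched barcodes to each of the same dozen proteins. The identities can be trusted.

Agreement among barcodes and replicates also argues against sampling noise or spontaneous yeast mutants. The empty-bait result argues against preys activating the reporter alone, and recovery of known partners shows that the bait works.

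That leaves why RNA-binding proteins cluster together. Many have disordered regions rich in phosphorylation sites and docking motifs, so a kinase could recognise several through a shared feature. As with any yeast interaction, the contact could be direct or bridged by another molecule, including RNA.

These hits are most plausibly real, bait-dependent associations in yeast, and good candidates for new partners or substrates. Retest all twelve pairwise alongside an unrelated bait and a kinase-dead version, and compare their sequences for shared motifs. Then take the strongest into co-immunoprecipitation from human cells, with and without RNase, followed by binding and kinase assays with purified proteins.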